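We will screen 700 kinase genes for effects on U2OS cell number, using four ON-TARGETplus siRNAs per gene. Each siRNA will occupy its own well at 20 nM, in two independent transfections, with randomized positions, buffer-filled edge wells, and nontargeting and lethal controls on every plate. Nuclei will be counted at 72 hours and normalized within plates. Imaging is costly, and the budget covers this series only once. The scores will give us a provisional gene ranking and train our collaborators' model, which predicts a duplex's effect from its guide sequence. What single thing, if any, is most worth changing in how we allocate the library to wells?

We have 2,800 duplexes in duplicate, or 5,600 experimental wells, so any change has to be paid for out of those. Let's start with what a well measures. Besides silencing its kinase, each guide can act like a microRNA, repressing transcripts that match its seed. ON-TARGETplus chemistry reduces this, but at 20 nM we should still expect some changes in cell number to be seed driven.

That might tempt us to pool each gene's four duplexes, diluting individual seeds and saving wells. But our collaborators are predicting a duplex's effect from its sequence, so seed activity is part of their signal, and pooling would destroy the individual measurements they need. For the ranking, separate wells let us see whether independent guides agree, which is reasonable protection for a provisional list. The chemical modifications will make the model specific to this kind of duplex, although no rearrangement of wells would alter that.

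We could instead trade the second transfection for eight guides per gene, giving more sequences and better averaging over seeds. However, that means obtaining another 2,800 duplexes, and in a series we cannot repeat, we would lose our direct way of telling a reproducible guide effect from a failed well. Lowering the dose in one replicate would likewise sacrifice true duplication.

The transfection lipid can itself slow growth, but it is shared with the nontargeting controls, while the lethal controls reveal poor delivery. Nontargeting guides also have seeds and may shift the baseline, but a common shift leaves the ranking intact, and randomization gives us the plate median as a second reference. Evaporation and position effects are already addressed by the layout.

None of these risks justifies a reallocation that would cost us sequence information or replication. We should run the screen as designed.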